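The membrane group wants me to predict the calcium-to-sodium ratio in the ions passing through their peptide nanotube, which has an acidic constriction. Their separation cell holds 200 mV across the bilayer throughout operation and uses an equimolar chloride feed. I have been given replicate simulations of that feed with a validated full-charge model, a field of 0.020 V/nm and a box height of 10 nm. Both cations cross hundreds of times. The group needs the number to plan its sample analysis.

Use the existing runs and divide the calcium crossings by the sodium crossings. That is my recommendation after checking the effective voltage, which is the charge-scaling factor times the field times the box height. Here, 1 × 0.020 V/nm × 10 nm gives 200 mV.

The trouble with such counts comes when a high voltage is chosen for sampling speed and the ratio is then applied to gentler conditions. A pore that excludes sodium by holding calcium can lose most of its simulated selectivity between 100 and 200 mV. A question about a living cell would call for runs at about 100 mV or less.

This device, however, operates at 200 mV. My simulations already match the condition I am asked to predict, so I am carrying nothing from one voltage to another. Lowering the field would answer a different question.

I will discard equilibration, pool the counts and bootstrap over replicates for a 95% interval. Then I will send the ratio as the model's prediction for their feed at 200 mV.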